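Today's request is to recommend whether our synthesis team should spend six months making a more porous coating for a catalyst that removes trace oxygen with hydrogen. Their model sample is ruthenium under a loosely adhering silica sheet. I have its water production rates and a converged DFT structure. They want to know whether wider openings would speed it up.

The recommendation depends on whether passage through the sheet or chemistry underneath controls the rate. A single energy profile could misrank those steps, because the sheet's unknown lateral position can change a barrier by over half an electronvolt. Freezing everything would also stop it rising over intermediates.

I therefore need two profiles from the same starting structure. In one, the film moves freely. In the other, I fix each film atom's x and y and let z relax. Adsorbates and upper metal layers relax in both, and both need nudged elastic bands for hydrogen entry, surface reactions and water escape.

I'll convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), add site area and pressure factors, and solve two separate kinetic models to compare with the measured rates. Scaling each step's forward and reverse constants together will show what controls production.

If both point to passage through the film, wider openings are worth pursuing. If they disagree, I'll give a range of possible gains and say the calculations can't settle the investment.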